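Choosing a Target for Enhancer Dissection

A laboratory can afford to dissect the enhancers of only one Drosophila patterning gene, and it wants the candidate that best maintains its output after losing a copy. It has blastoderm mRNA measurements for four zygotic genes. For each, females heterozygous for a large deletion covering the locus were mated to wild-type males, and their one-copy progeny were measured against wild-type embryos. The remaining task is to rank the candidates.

These data cannot yet settle the ranking. Each multigene deletion may alter the mother's eggs differently, and an altered egg can boost zygotic transcription until modest compensation appears perfect. The apparent winner may simply have the largest maternal effect.

Cross every deletion in both directions, side by side. Rank the genes using embryos from deletion fathers and wild-type mothers, against controls from that same maternal strain. Score compensation as 2R − 1, where R is mean one-copy over mean two-copy expression. Such effects are little studied, so compare the directions separately for each deletion.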